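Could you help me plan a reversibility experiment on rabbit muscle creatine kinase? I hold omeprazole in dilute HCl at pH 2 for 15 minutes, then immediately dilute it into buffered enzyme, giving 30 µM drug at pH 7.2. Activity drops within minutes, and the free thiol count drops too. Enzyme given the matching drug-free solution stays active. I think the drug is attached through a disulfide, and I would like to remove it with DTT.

A disulfide is the right expectation, and DTT is the right reagent. Adducts that resist reduction are a concern when omeprazole meets protein at neutral pH without prior activation, where cysteine is thought to attack benzimidazole carbon 2. Your drug spends 15 minutes at pH 2 first. That generates the familiar activated species, which forms disulfides with cysteine even after dilution into neutral buffer.

Go ahead with an ordinary reduction experiment. Inhibit the enzyme, desalt it to remove free drug, and divide it in two. Give one half 5 mM DTT for 15 minutes and the other half buffer. Handle your drug-free control in the same way, then assay all four samples.

For the thiol counts, spin the samples and desalt thoroughly, since leftover DTT reacts with Ellman's reagent. Remeasure the protein and read the reaction in SDS at 412 nm. With a 1 cm path, divide the blank-corrected absorbance by 13,600 times the molar monomer concentration. If activity and thiols both return toward the control values, report reversible inhibition consistent with a disulfide.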